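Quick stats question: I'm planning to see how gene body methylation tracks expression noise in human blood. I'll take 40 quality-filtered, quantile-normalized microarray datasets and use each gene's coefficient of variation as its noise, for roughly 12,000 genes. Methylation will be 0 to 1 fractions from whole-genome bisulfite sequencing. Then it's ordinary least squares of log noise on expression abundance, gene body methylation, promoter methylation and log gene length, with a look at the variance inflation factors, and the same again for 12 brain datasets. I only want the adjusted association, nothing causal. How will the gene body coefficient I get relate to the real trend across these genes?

The coefficient describes how log variability across datasets changes with gene body methylation, holding the other predictors fixed. That variability includes technical and donor differences, so noise here means variation between bulk measurements.

A few extreme genes could in principle steer least squares. Here, methylation is bounded between 0 and 1, noise and length are logged, and there are about 12,000 genes. A handful would need enormous residuals or leverage to move the slope appreciably, which is unlikely provided abundance is also on a log scale.

Error in methylation could flatten the slope, but averaging many CpGs per gene makes that error small at ordinary coverage. Sampling error in the coefficient of variation mainly widens the interval, particularly with only 12 brain datasets.

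Curvature in the relationship between abundance and noise could leave some abundance effect in the methylation term. Variance inflation factors will not detect this, but a residual plot will show whether a spline is needed.

The coefficient should therefore be a good estimate of the adjusted linear trend across these genes, perhaps slightly attenuated and less precise in brain. A 0.1 increase in methylation corresponds to a change in log noise of one tenth of the coefficient.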